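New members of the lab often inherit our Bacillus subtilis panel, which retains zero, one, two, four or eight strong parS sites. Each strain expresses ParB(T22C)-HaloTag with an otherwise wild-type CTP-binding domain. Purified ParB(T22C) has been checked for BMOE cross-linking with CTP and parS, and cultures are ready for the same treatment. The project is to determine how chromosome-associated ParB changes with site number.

The wild-type CTP-binding domain means that this ParB hydrolyzes CTP normally. Much of it apparently sits at parS with an open gate, so expect T22C dimer near background from zero sites to eight.

1. Make ChIP-qPCR the primary assay, since it detects association whatever the gate is doing. Use anti-ParB serum and untagged equivalents where possible, because tags can reduce enrichment.
2. Retain normal hydrolysis. E78Q and E111Q brighten the dimer, but close largely without parS and broaden the enriched regions.
3. Calculate recovery relative to input at each site, its flanks and a distant locus. The zero-site strain supplies the baseline.
4. Compare totals by integrating background-subtracted ChIP-seq signal over whole enriched regions, ideally with a spike-in, because peak height also reflects spreading. Report relative occupancy.
5. Image the fraction of fluorescent ParB in foci as an independent check.
6. Reserve BMOE for questions about conformation. Start with zero and eight sites, include E279C to verify the chemistry, and process the intermediate strains only if those extremes separate.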